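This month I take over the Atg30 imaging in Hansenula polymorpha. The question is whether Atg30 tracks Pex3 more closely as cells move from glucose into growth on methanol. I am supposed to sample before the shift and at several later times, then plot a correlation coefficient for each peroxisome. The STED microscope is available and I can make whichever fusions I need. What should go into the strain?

Atg30 is scarcest on glucose and most abundant per peroxisome on methanol, so signal strength will change along my time axis. Since independent noise lowers r, an apparent tightening of colocalisation could just reflect more protein. Giving Atg30 a HaloTag and using STED would show its general position, but that signal stays sparse even as the level climbs.

I want Pex3-Halo, stained with silicon rhodamine, for crisp STED outlines, and Atg30-GFP collected simultaneously as a confocal image. Each outline gets a fitted circle. I sample both colours around it, with twice the band width for GFP, smooth with a moving average and compute Pearson's r. Atg30 intensity goes on a matching plot.

That limits my claim to co-distribution at confocal resolution. On glucose, the GFP is sometimes barely detectable and the peroxisomes are too small for confocal imaging to resolve, so an r near zero there would not demonstrate independence. I will make the Halo and GFP strain and base my interpretation on the larger, methanol-grown organelles.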